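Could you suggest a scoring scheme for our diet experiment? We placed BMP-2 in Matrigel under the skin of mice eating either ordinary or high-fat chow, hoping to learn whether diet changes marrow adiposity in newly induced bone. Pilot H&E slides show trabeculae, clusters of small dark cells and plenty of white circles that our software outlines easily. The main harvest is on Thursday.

Freeze part of every implant on Thursday for Oil Red O, and stain for perilipin before scoring anything. Lingering Matrigel can leave white circles too, so your software might measure gel clearance instead of adiposity. Include identically handled fat as a positive control, remembering that paraffin processing strips lipid. Score only perilipin-rimmed circles backed by lipid staining, and report those lacking both as non-adipocytic, probably matrix. The dark clusters could be inflammation, so compare them with femoral marrow for megakaryocytes, developing blood lineages and sinusoids before calling them marrow-like.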